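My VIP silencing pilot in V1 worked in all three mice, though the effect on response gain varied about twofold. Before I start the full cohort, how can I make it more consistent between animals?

The most useful change is to set light power by its physiological effect in each mouse. That said, a twofold spread across three animals is ordinary, and three out of three is a good pilot, so I would tighten a few things and go ahead.

1. Calibrate gently. Try three or four levels, roughly 1 to 10 mW/mm² depending on the opsin, with pulses of a second or two. Choose the lowest that gives near-maximal VIP suppression, or a plateau in nearby firing changes if you cannot record VIP cells. Use separate trials for this so that you aren't tuning your result, and measure output before every session.
2. Control for behavioral state. VIP activity rises with running and arousal, so a mouse that runs more may show a larger effect. Habituate for three to five days, record speed and pupil size, and analyze running and stationary trials separately.
3. Standardize expression. Use one virus lot in single-use aliquots, with fixed volume and depth, such as 150 to 200 nL at 250 to 300 µm. Record within the same one-week window, around four weeks after injection.
4. Match the recording conditions. Keep layer and distance from the injection consistent, center stimuli on receptive fields, and fix their size, since VIP effects depend on the surround.
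5. Measure gain precisely. Use six to eight contrasts, including low ones, with at least 20 randomly interleaved repeats per condition. Shield the eyes from the light, and include opsin-free controls.

Before starting, bootstrap each pilot animal's estimate and split the trials by running, if you recorded it. Wide intervals mean that you need more trials or cells, while convergence after matching state points to behavior. If the spread instead tracks expression, consider crossing VIP-Cre to an opsin reporter line, which gives more even coverage but expresses beyond V1.

Six to eight mice per group is a sensible starting plan. Fix exclusion criteria beforehand, and size the cohort around your smallest pilot effect, since pilots tend to flatter.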